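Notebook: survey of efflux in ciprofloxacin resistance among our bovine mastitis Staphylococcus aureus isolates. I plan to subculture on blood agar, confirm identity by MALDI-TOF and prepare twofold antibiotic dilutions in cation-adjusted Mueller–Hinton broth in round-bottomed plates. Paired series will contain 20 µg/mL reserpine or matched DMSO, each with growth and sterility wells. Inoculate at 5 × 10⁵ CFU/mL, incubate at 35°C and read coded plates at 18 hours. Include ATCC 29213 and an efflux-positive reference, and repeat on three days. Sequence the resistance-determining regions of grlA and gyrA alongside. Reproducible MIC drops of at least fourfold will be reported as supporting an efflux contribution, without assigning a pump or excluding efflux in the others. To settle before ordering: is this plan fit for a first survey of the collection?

Reserpine could lower an MIC misleadingly if it, or its solvent, impaired growth by itself. At 20 µg/mL it is normally well below inhibitory levels for S. aureus, and your matched DMSO series and growth wells should expose an unusually sensitive isolate. Its limited solubility could produce a deposit resembling a small button in round-bottomed wells, but the sterility wells containing reserpine would show that too.

Specificity is the next question. Reserpine inhibits NorA and some other transporters, while leaving certain efflux activity incompletely blocked. That would undermine naming a pump or declaring nonresponders free of efflux, and you propose neither. Basal NorA activity can also produce a small shift in susceptible strains. ATCC 29213 will show the scale of that background, and your claim of a contribution does not require overexpression. The efflux-positive reference confirms that the inhibitor is working on each day.

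Target mutations may keep an isolate resistant even when its pumps are inhibited. However, you are scoring fold change, so a contribution can register without susceptibility being restored, and the grlA and gyrA sequences let you interpret the two mechanisms together. Rarer changes in grlB or gyrB would be missed, but that matters only for a complete account of resistance. Ciprofloxacin activity also depends on divalent cations and pH, which are shared between paired series in the same broth.

Finally, the fourfold threshold will miss some real twofold effects. That is a reasonable price, because a single dilution step lies within ordinary MIC variation, and your wording already leaves those isolates open. Agreement across three days makes a chance fourfold drop unlikely.

I am confident that the plan is fit for a first survey. The remaining risk is mainly undercounting modest or reserpine-insensitive efflux, which your reporting allows for, and none of these concerns justifies another inhibitor or assay at this stage. Go ahead and order as planned.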